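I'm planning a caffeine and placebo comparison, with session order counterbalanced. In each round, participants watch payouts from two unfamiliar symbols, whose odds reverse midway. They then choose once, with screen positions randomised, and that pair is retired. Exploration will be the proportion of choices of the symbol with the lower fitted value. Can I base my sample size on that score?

Most people would worry about practice across sessions, but your counterbalancing covers that.

A reversal followed by a lower-value count does raise another question, which is whether something besides exploration adds to the score. When people choose repeatedly, they build a habit that can outlast value relearning by dozens of trials. Returning to the old favourite then passes for exploring.

Such a habit needs earlier choices of that option. Your participants only watch before making their single choice, and random positions prevent a preferred button from tracking either symbol.

So use the score as planned. Calculate one proportion per person per session, estimate the spread of within-person differences from a pilot, and power a paired comparison for the smallest change you care about.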